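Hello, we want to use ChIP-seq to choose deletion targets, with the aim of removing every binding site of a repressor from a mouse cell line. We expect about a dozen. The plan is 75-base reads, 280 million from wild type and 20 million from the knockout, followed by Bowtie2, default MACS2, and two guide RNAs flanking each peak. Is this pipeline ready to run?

One step joins datasets of very unequal size and trusts the program to even them out. A numerical adjustment can make totals agree without making the larger dataset behave like a smaller one, which matters when everything downstream depends on a complete list.

For you, that step is MACS2 scaling the wild type down fourteenfold. With so few sites, the full library can yield only about half the peaks that random subsets near the control's depth do. This rests on limited experience with an early version, and the reason is unknown. But you could end up with a supposedly site-free line that retains several sites, and then credit the remaining repression to some other mechanism.

Change the calling before you order guides. Make five subsets of 28 million reads with `samtools view -b -s 1.1`, changing the seed before the decimal point each time, and do so before removing duplicates. Call each against the knockout at q = 0.05, and call the full library to measure your own loss. To look for omissions, repeat the subset calls at p = 0.001 with `--scale-to large`, then keep peaks that consistently pass an irreproducible discovery rate of 0.01 in pairwise comparisons. Inspect related genes for weak sites, and confirm your deletion list by ChIP-qPCR against the knockout.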